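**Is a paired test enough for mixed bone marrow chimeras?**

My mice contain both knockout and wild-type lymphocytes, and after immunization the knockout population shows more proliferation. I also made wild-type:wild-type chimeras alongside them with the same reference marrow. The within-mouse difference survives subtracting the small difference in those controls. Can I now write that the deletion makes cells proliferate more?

**Best answer:** You have shown a relative advantage so far. Knockout cells can suppress their wild-type competitors, and your subtraction leaves that suppression in the result.

Reanalyze each population's proliferation separately. Compare knockout cells with their wild-type counterparts in the control chimeras, then compare the reference cells between the two kinds of chimera. Put confidence intervals on both differences, treating mice as replicates. The first tells you how much the knockout changed under competition, and the second tells you how much its neighbors changed. If the second dominates, your main finding is reduced wild-type proliferation.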